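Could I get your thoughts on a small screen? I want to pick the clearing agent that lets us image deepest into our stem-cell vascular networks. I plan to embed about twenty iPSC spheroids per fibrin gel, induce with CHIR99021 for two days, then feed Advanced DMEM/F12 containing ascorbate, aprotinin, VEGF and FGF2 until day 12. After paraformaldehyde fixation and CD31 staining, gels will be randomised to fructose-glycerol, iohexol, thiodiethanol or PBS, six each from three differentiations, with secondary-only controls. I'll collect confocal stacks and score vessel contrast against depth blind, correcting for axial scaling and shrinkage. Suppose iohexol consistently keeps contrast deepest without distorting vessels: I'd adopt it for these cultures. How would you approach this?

Before thinking about optics, I am asking whether these gels will contain vessels worth imaging. Two days of CHIR99021 can induce mesoderm, and VEGF with FGF2 in ascorbate-supplemented medium is a reasonable route to endothelium. Sprouting cells can digest fibrin, but aprotinin restrains plasmin during that growth phase. Yield may vary, though randomising gels from three differentiations keeps this from favouring one agent.

Antibody penetration is my next concern, because a poorly stained centre can look like an optical depth limit. Here, staining precedes allocation, so all groups share that limitation. It could hide a difference between good agents, but it would hardly give iohexol a consistent advantage. Secondary-only controls help distinguish vessel signal from background in fibrin and dense spheroids.

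The agents also differ in refractive index, which changes apparent depth, and concentrated solutions can shrink a hydrogel so that its far side simply lies closer to the objective. Either could produce a false winner, but you correct for both, and your decision requires undistorted vessels. Because these agents are water-compatible, they also avoid the severe collapse that solvent dehydration can cause in soft gels.

I also wonder whether iohexol could win for reasons other than transparency. Thiodiethanol can dim some fluorophores, viscous fructose-glycerol equilibrates slowly, and your objective may suit one index better than another. Those would complicate a claim about which agent intrinsically clears best. For choosing what works with your stain, protocol and microscope, they are legitimate parts of performance, and the PBS group shows whether clearing helps at all.

I would run the screen as planned and adopt iohexol if you get that result. I am fairly confident that the risk of a misleading choice is low for these cultures on this imaging setup.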